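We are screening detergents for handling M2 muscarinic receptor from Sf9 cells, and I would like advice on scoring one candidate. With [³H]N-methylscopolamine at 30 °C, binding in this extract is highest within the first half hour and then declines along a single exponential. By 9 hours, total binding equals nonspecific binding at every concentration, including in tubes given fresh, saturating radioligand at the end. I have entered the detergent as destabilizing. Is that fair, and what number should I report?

Yes, inactivation is the right reading. A decline can mislead when it ends at a stable, nonzero level. That happens with Sf9-derived M2 in digitonin, where binding peaks at about 20 minutes and then holds at a lower value from 9 to 21 hours. Those sites seem to survive with reduced affinity, and the remedy is to incubate for about 15 hours.

Your specific binding disappears completely, and fresh saturating ligand brings none of it back. There is no surviving plateau to wait for, so score this as an ordinary loss of activity.

Fit the falling portion of specific binding at a saturating concentration to B(t) = B0·exp(−k·t), where B0 is the extrapolated starting level and k is the loss rate. Report the apparent half-life, ln(2)/k, together with the temperature and the detergent and radioligand concentrations, since bound ligand can affect stability. Use the same conditions for the other candidates, and save equilibrium affinity measurements for a detergent in which the receptor survives.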